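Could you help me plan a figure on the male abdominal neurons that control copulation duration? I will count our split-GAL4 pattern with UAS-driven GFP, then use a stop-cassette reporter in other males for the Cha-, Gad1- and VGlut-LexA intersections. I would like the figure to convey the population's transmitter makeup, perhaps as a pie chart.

A pie assumes that the slices belong to the whole. In females, one abdominal split-GAL4 line is known to give intersections totalling close to twice its parent count. Whether males do this is an open question, so check yours.

Plot the four genotypes side by side, showing spread and numbers of males, and compare the three intersections' sum with the parent. Even a comfortable fit won't establish membership.

For a proportion, stain around six ganglia of each genotype for reporter, nuclei and GABA (1:100). Hold the imaging constant and count blind. Score GABA-positive and GABA-negative reporter cells separately, as Gad1 intersection cells may not all stain. If the sums fit inside the recounted parent in both categories, nesting is a reasonable possibility. If they clearly overshoot, avoid subset language. Either way, quote only the parent's double-positive cells divided by all its reporter-positive cells.

Replace the pie with four dot plots, and put that parent fraction in its own panel.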